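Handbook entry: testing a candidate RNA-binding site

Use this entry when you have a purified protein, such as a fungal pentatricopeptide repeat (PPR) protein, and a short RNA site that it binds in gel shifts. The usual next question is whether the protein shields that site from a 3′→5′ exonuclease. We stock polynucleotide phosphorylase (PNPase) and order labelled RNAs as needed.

Bands in this assay are whatever RNA survives as PNPase digests from the 3′ end. A tail lets the enzyme engage and possibly displace the protein, so a real site can look unprotected. Even 8 nt may suffice.

1. **End the RNA 0–1 nt after the complete site, with a 3′ hydroxyl.** This matters most, because it denies PNPase a loading tail.
2. Preincubate trace labelled RNA with about 1 µg protein in 15 µL for 20 minutes on ice, allowing binding.
3. Digest with 0.2 µg PNPase for 30 minutes at 25°C. Include 2 mM each of magnesium and phosphate, which it requires.
4. Score full-length survival against a protein-only lane, which accounts for contaminating nucleases. Expect no shorter band, and possibly partial protection.
5. Establish specificity: survival should rise with protein dose, but fail with BSA or a similar nonbinding RNA.
6. Map boundaries separately with Dis3 and tailed RNA, because flush ends cannot reveal them.

This advice rests on one protein, and results elsewhere are mixed, so check tailed and flush RNAs side by side.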